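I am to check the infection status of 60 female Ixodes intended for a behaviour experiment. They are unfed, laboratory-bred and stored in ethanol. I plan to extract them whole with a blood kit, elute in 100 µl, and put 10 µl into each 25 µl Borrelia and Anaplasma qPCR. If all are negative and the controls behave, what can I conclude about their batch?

I would be trusting silence from a reaction heavily loaded with extract, and material purified along with DNA can prevent its amplification. Cat faeces extracted with a standard kit can carry enough inhibitors to hide gut parasites from PCR.

In ticks, the risk goes with having been collected from a host. Those extracts, even from flat specimens, can lose a target outright. Reports conflict, so with such ticks I would start at 2 µl and check dozens of spiked extracts for failures.

Mine, however, are unfed colony ticks, which amplify normally at 10 µl. I'll keep that volume and my ordinary controls. Sixty negatives would mean neither organism was detected, with an upper 95% limit of about 5% for detectable infection in the batch.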